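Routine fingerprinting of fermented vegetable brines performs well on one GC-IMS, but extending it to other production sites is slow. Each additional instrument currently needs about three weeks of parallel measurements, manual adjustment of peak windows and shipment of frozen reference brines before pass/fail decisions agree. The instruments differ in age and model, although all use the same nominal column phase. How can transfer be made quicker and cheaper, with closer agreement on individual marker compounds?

I would calibrate each instrument against a common synthetic standard and set pass/fail limits in concentration units. Alignment fixes the peak windows, but agreement on individual markers also needs response curves, because IMS response is nonlinear and instrument specific.

First, match incubation, flows, temperatures and gas purity as closely as the models allow. Run C4 to C9 2-ketones at each site, then define one shared set of windows by retention index and drift time relative to the reactant ion peak.

On 5%-phenyl columns, acetic acid can overlap ethyl acetate and diacetyl on some setups but not others, so if any is a marker, run all three separately on each instrument. Where they overlap, use a polar column or, for diacetyl, try a drift tube near 120 °C if the model allows.

Next, run your markers at five or six levels in triplicate, diluting centrally prepared ampoules into a model brine with typical salt, pH and ethanol. Matching ethanol matters because it competes for charge. Fit monomer and dimer responses separately, add an internal standard, and dilute samples that nearly exhaust the reactant ions. If acetic acid barely responds, assay it separately.

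Verify with one shipment of 10 to 15 real brines, weighted towards borderline batches, against tolerances agreed beforehand. Aim for about a week per site, with a daily check standard thereafter. Pilot this on your two most dissimilar instruments, using existing parallel data to identify the troublesome markers.

If a marker still disagrees, check for coelution and use standard addition to test for matrix effects. For unidentified markers, calibrate against a dilution series of pooled brine. Piecewise direct standardisation is the better fallback if decisions depend on the whole fingerprint.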